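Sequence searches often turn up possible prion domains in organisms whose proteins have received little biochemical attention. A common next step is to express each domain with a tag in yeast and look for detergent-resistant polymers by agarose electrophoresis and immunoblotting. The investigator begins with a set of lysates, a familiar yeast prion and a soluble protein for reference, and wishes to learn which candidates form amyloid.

Most people first look for a smear in room-temperature SDS that disappears into monomer on boiling. That criterion suits familiar prions, but it can reject the most resistant amyloids. These may survive boiling in part, or may migrate only once boiled. Evidence for such behavior is limited, so each construct must be examined directly.

Clear the lysate gently, add sample buffer to 1% SDS and 50 mM DTT, and divide it. Keep one portion at room temperature and the other in boiling water for about 7 minutes. Run them in adjacent lanes of 1.8% agarose containing 0.1% SDS, and blot the wells too.

A polymer smear in either lane is evidence of amyloid. Collapse on heating indicates the conventional kind, while a smear that persists or first appears after heating indicates a heat-resistant kind. Monomer alone in both lanes means that none was detected under those conditions.

The reference prion must collapse, or persistence could reflect poor heating. Because detergent resistance does not establish structure, support positives with thioflavin T staining and hexanediol resistance in cells.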